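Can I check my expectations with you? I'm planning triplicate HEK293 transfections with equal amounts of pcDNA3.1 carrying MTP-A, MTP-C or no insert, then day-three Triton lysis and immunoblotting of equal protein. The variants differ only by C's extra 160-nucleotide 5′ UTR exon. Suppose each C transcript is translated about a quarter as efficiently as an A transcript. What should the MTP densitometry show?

I start with what sets the band intensity: the amount of transcript, how often each is translated, and how long the protein lasts. Since the extra exon is untranslated, both plasmids make the same protein. Its folding, partnership with PDI, extraction in Triton, transfer and antibody recognition should therefore be alike, and those factors should cancel in the ratio.

Would transcript abundance cancel too? An extra 160 nucleotides in a plasmid of roughly 8 kb changes copy number at equal mass by about 2%. The promoter and polyadenylation signal are shared. Plasmid preparations can differ in delivery, perhaps by a few tens of percent, but C would need four times as much mRNA to erase the effect. The exon could alter RNA stability, although these cDNA constructs lack the downstream exon junctions that would promote strong nonsense-mediated decay after an upstream reading frame. I see room for a modest shift, with no reason to expect compensation on that scale.

I also wonder whether the more abundant A protein could outrun its PDI partner and become insoluble or degraded, compressing the difference. PDI is among the most abundant ER proteins, though, and most of the A product would have to be lost selectively to make the bands equal. That seems unlikely. Waiting three days doesn't itself let C catch up, because with the same turnover, accumulated protein stays proportional to synthesis.

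I would expect a band at about 97 kDa for both variants, with C giving roughly 25% of A's background-subtracted signal within the blot's linear range. The empty-vector lane should show little or none, since HEK293 cells make little endogenous MTP. To attribute the measured difference specifically to translation, I would also measure MTP mRNA in DNase-treated samples from parallel wells.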